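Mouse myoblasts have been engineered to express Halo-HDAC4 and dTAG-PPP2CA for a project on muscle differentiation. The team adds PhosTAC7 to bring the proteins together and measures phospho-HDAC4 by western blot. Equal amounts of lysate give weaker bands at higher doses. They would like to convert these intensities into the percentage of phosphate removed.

A phosphorylated molecule can leave that band in two ways: it loses its phosphate, or it disappears from the lysate. Each route makes different predictions.

Phosphate removal conserves total HDAC4, so first calculate abundance as the entire HDAC4 signal divided by a loading control. Indiscriminate protein loss conserves the phosphorylated proportion, so also calculate R, the phospho-signal divided by total HDAC4. Then:

Percentage removed = 100 × (1 − R treated / R vehicle).

Removal by the recruited enzyme also requires its activity. Titrate the compound in lines expressing equal amounts of active PPP2CA, inactive H118Q or dTAG alone, and trust the percentage only if R drops specifically with active enzyme. Declining abundance across all three implicates the compound.

This second route is a practical concern, because chloroalkane bridges between HaloTag and dTAG can deplete a target as dose rises. TFEB-Halo dims without changing mobility, although the same phosphatase quickly dephosphorylates TFEB through the non-covalent bromoTAG-dTAG bridge BDPIC. Other Halo substrates reportedly respond properly, so HDAC4 needs its own test. If it merely dims, retag it with bromoTAG and repeat the comparison, beginning with 100 nM BDPIC for two hours.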